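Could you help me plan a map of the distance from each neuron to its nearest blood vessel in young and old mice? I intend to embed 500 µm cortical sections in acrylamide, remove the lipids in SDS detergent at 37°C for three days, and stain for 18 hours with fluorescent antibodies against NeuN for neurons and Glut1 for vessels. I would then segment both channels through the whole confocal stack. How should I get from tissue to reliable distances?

Start with two days of clearing, and confirm that both labels reach the center before you measure distances. In 500 µm mouse cortex prepared your way, 18-hour NeuN and Glut1 stains reach less deeply after three days in SDS than after two. Every vessel you miss can make nearby neurons seem farther from their blood supply.

1. Fix for 48 hours at 4°C in 4% paraformaldehyde, then embed in 4% acrylamide without paraformaldehyde.
2. Clear at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. Labs disagree about the effect of clearing time, so first give matched spare sections from each age group one, two and three days.
3. Wash each for a day in phosphate-buffered saline with 0.2% Triton X-100, then heat it in that buffer for an hour at 50°C.
4. Stain these test sections for 18–24 hours at room temperature with fluorophore-conjugated antibodies at 5 µg/mL.
5. Image their full thickness at identical settings. Subtract background, and record each label's brightness and the depth at which it drops to half its maximum. Depth alone can mislead, because a weakly binding antibody can look evenly distributed.
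6. Keep your three days if it is no worse on either measure. Otherwise, choose the best shorter time that lets you image the center.
7. Prepare the study sections with that clearing time, and stain them for three days, which is workable at this thickness.

If transparency demands longer clearing, it is unsettled whether extra staining makes up the loss. Try it on a spare, and use thinner sections if the center stays poorly labeled.

Once both channels are labeled throughout, segment them and measure from each neuron's center to the nearest vessel. Exclude neurons closer to a stack boundary than to any vessel, and compare ages using one summary value per mouse.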